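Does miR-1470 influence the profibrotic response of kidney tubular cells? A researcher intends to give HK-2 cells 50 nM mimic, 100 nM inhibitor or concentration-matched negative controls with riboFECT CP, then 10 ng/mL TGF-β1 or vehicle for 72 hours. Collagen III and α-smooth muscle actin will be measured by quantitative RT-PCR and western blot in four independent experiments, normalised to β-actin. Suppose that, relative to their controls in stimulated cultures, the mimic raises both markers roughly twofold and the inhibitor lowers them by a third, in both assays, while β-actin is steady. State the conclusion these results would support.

Transfection toxicity could alter fibrosis markers by stressing cells or selecting survivors. However, each oligonucleotide is compared with a control at the same concentration, so the general burden of reagent and RNA cancels. Cell loss alone would produce a twofold rise only if roughly half the cells died, almost all of them low expressers. The inhibitor would then need a separate toxic effect in the opposite direction. Steady β-actin does not prove viability, but such paired artefacts are unlikely at these ordinary doses.

Depletion over 72 hours is also possible. Roughly one to three divisions would dilute the oligonucleotides two- to eightfold. Yet 50 nM supplies roughly 10⁸ molecules per cell at typical plating densities, so even 0.1% delivery exceeds the hundreds to thousands of copies usual for a microRNA. Any fading would shrink the effects. Excess mimic could saturate Argonaute, but its control shares that load, and the inhibitor independently implicates the endogenous microRNA.

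The results would support the conclusion that miR-1470 promotes collagen III and α-smooth muscle actin expression, at both mRNA and protein levels, in TGF-β1-stimulated HK-2 cells, with endogenous miR-1470 contributing to this profibrotic response. The direct target and relevance to fibrosis in vivo would remain open.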